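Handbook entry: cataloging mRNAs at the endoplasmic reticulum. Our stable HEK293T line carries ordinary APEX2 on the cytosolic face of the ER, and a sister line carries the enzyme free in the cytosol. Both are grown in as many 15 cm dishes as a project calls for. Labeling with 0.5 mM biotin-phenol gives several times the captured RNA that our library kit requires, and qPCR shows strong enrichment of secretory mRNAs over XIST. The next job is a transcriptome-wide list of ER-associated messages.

Keep the existing probe and dose. The 0.5 mM concentration was inherited from protein labeling and limits RNA yield, which matters when cells are scarce or a small compartment gives too little RNA. Those jobs call for 5 mM biotin-aniline. Here, the pulldown already supplies more than the library needs. Extra yield need not reveal extra transcripts, and the usual conditions give good specificity and coverage at the ER.

1. Plate replicates of both lines, including dishes that will receive no peroxide. These dishes reveal RNA that reaches the beads without the labeling reaction.
2. Incubate with 0.5 mM biotin-phenol in medium for 30 minutes at 37°C so that the probe can enter. Do not raise it to 5 mM, because concentrated biotin-phenol captures substantially more off-target RNA.
3. Add 1 mM hydrogen peroxide for 10 seconds. A brief pulse is sufficient, and the complete reaction is toxic.
4. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, so that labeling stops before lysis mixes the compartments.
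5. Extract RNA immediately to limit damage, remove DNA with DNase, and collect the labeled RNA on streptavidin.
6. Check each batch by RT-qPCR to catch failed preparations. Percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). With equal cDNA fractions assayed, k is the input mass reverse transcribed, divided by the pulldown mass, divided by the fraction of eluate reverse transcribed. Divide secretory mRNA recovery by XIST recovery to obtain specificity.
7. Sequence the identically labeled ER and cytosolic samples, because an enzyme facing the cytosol also tags passing transcripts. Set the enrichment cutoff by ROC analysis of known positives and negatives.
8. Confirm unexpected hits by single-molecule FISH, since enrichment alone does not prove location.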